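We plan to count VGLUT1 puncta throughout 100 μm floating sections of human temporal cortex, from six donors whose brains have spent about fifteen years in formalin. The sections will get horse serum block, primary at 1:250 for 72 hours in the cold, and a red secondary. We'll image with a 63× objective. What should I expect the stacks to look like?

Your count relies on one application of a probe reaching everywhere in a thick, toughened specimen. Where entry is slow, whatever goes unreached is scored as missing. Microbiologists meet this with a dye that marks dead cells: in Halobacterium it misses some, probably in part because a protein coat obstructs it, and these pass for living.

Your obstacle would be tissue cross-linked for fifteen years. VGLUT1 is among the targets that can label poorly after one incubation in such material, probably because antibody diffuses slowly or becomes depleted. Expect faint puncta near the two faces and few between them. You would underestimate terminal density, or wrongly decide that the epitope had perished.

Fresh antibody often rescues this without retrieval or clearing. Before labeling, put the sections in PBS under ultraviolet light for 18–24 hours, to reduce the autofluorescence that hides weak puncta. Permeabilize and block, then give three 72-hour rounds of newly diluted primary at 4 °C with shaking, staying at 1:250. Wash, and follow with two two-hour rounds of fresh secondary. Experience at 100 μm is limited, so plot background-subtracted signal against depth, and start counting only if there is no central dip.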